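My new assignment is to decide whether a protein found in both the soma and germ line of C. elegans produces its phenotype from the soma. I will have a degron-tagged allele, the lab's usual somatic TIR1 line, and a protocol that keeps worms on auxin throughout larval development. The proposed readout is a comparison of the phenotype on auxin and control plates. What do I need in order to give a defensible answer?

A depletion tells me where a protein acts only if the other candidate tissues keep it. Our somatic line is eft-3p::TIR1, which can empty the germ line of a target as well when auxin is given for long periods. Weak germline TIR1 expression is the probable explanation, though an indirect effect from the soma is possible. Labs have obtained different results, and targets may differ too, so I should assume nothing about mine.

My main job is therefore to look at the germ cells. I will compare treated and untreated worms at exactly the dose, duration and stage of the phenotype assay, and confirm that the soma is depleted. If the protein has no fluorescent tag, I will immunostain. I also need tagged worms without TIR1, because the driver may lower protein levels even on control plates.

For fluorescence, I can use an independent marker to pick the gonad's middle plane, so that the target's brightness does not steer my choice. I will average three distal areas, each about 9.7 × 12.9 μm, and subtract the reading from animals with just the driver and marker.

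To separate the sites, I can run sun-1p::TIR1 beside our line and follow with a single-tissue driver, all on one auxin schedule. I must verify that sun-1p removes the germline protein and that the single-tissue driver leaves it. That costs extra strains and tells me whether loss in each place is sufficient, but it will not rule out other somatic cells.

If the germline signal is preserved, I will keep our line and report the measurement. If it is too faint, I will call sparing unverified and rely on the other drivers. If it drops, I will test for a germline role and claim somatic action only after another driver or a briefer exposure gives the phenotype with germ cells measurably spared.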